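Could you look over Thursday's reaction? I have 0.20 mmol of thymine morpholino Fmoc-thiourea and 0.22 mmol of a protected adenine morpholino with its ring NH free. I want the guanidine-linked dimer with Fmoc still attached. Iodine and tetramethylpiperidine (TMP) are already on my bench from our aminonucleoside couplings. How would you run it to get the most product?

Put the TMP away and use N-ethylmorpholine. Hindered as it is, TMP competes with your morpholino NH for the carbodiimide, giving adducts that dominate the side products. Tertiary N-ethylmorpholine cannot trap it permanently. Be generous, since a large excess boosts yield and your Fmoc will survive.

Dissolve your amine in 4–8 mL of dry dichloromethane. Add iodine (0.24 mmol), N-ethylmorpholine (2–4 mmol) and then the thiourea, and stir at room temperature. These amounts are starting suggestions, so check an aliquot for product at the partners' combined mass minus 33.99 Da.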